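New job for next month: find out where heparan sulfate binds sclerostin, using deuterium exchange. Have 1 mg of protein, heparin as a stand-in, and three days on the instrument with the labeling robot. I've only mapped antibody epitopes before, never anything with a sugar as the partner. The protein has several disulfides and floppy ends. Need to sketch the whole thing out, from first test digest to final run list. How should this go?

I'd settle the digestion first and favor short labeling times, since heparin binds mostly through side chains and often protects less than an antibody. A milligram is ample at about 50 pmol per injection.

Beforehand, I'd buy size-defined heparin, around dp10, since long chains can aggregate proteins, and check the complex by SEC. I'd start with 20 µM sclerostin and 100 µM dp10 at pH 7.4 in 150 mM NaCl, matching that sugar concentration in the D2O. With full-length heparin, I'd instead try five and two proteins per chain, with none in the D2O, since even equimolar chains can cause blanket protection and peptide loss. That varies between proteins, so pilot with a 30 second label and use the least heparin giving localized protection, adding more if nothing changes.

Day one is for digestion. The cystine knot needs about 2 M guanidine and 0.4 M TCEP after quenching, at pH 2.5, with a cold hold of two to five minutes. I'd map with and without heparin, allowing for glycans if mammalian-expressed. Poor coverage calls for nepenthesin II, and heparin-specific losses for less heparin or protamine in the quench.

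Day two's run list is undeuterated controls, then both states interleaved in triplicate at 10 seconds (or the robot's minimum), 1, 10 and 60 minutes, with blanks and a maximally deuterated control.

Day three covers repeats, a second sugar concentration or real heparan sulfate, and cold or pH 6 labeling to catch the floppy regions.

I'd expect protection around the basic patch on loops 2 and 3, so coverage there matters most. Flat tails wouldn't exclude binding, and I'd confirm any site with lysine and arginine mutants on a heparin column.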